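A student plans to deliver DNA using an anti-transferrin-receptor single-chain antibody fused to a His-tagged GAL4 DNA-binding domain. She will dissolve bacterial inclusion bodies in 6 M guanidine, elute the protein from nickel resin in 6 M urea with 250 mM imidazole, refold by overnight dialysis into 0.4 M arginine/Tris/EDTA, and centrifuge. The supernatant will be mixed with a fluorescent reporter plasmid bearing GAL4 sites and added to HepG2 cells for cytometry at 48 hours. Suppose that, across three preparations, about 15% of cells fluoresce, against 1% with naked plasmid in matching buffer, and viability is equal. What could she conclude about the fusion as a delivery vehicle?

The obvious reading is that the fusion preparation helps plasmid enter HepG2 cells and be expressed. About fifteen times as many cells fluoresce as with naked DNA, and the result holds across three preparations. The matching buffer accounts for any effect of arginine or EDTA alone, while equal viability argues against entry through damaged membranes or autofluorescence from dying cells.

One might wonder whether the antibody still recognises its receptor after being fused, tagged, denatured and refolded. Single-chain antibodies must recover their fold and disulfide bonds, and some molecules will probably fail to do so. However, refolding from inclusion bodies is a routine way to obtain active single-chain antibodies, a small His tag seldom obstructs binding, and centrifugation removes the material that precipitates. The direction of the effect also matters. Inactive molecules would lower the effective dose or compete for GAL4 sites on the plasmid, tending to reduce delivery. Poor refolding would thus have been a good explanation for a failed experiment, but it cannot take away the delivery that she has measured.

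The state of the binding site matters for the further claim that entry occurs through the transferrin receptor, since a basic DNA-binding domain can assist uptake by itself. To establish that route, she would compete with excess parental antibody or knock down the receptor, and compare with the GAL4 domain alone. Her comparison with naked plasmid is valid whichever route is used.

The straightforward conclusion therefore holds. The refolded fusion works as a DNA delivery vehicle in cultured HepG2 cells, reproducibly giving reporter expression in about 15% of them at 48 hours, against 1% for plasmid alone, with no detectable cost in viability.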